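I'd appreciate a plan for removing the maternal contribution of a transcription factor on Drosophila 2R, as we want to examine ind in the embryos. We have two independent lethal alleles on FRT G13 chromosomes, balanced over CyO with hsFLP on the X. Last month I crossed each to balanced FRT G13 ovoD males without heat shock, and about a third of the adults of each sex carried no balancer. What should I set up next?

Go ahead with ovoD. It fails when the ovoD chromosome is lethal over the mutation, as the common 2R stock is over grainyhead, which forces you to hand-sort GFP-marked clones. Your non-balancer third is the expected share, so the mothers you need are viable.

Repeat both crosses and heat-shock the larvae at 37°C for one to two hours on two consecutive days. Mate the non-balancer virgins to wild-type males, then collect and stain their embryos, which will derive from mutant clones. Keep some unshocked females to confirm that they are sterile.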